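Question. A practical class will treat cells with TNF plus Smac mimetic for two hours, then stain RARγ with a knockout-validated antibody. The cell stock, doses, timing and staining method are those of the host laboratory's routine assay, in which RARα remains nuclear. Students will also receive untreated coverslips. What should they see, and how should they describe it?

Model answer. Spurious cytoplasmic staining is the obvious concern, but the antibody has been validated against a knockout. More interesting is that the students will interpret one protein's relocation during cell death. This goes wrong when related proteins are leaving unobserved, so that a general release passes for a selective one. Under TNF, cycloheximide and z-VAD, for example, RARα comes out along with RARγ.

Here, however, the paralog is already known to stay put in the same cells, under the same treatment, at the same time. Nothing is being extrapolated, and the ordinary reading holds.

Students should see nuclear RARγ on untreated coverslips and a cytoplasmic shift after treatment. They can run the practical as written and describe the release as selective relative to RARα.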